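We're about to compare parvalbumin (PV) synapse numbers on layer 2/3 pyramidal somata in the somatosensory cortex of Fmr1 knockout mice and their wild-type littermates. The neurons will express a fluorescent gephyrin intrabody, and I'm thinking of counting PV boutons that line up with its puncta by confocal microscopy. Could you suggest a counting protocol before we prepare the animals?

Define synapses by presynaptic markers plus GABA-A receptor α1, preferably using array tomography, and score gephyrin separately. Around a fifth to a third of inhibitory synapses on these somata show no gephyrin, so your rule would undercount. With confocal intrabody imaging, about 60% of apposed PV boutons can lack signal, though not all are necessarily synapses on that cell. Other labs' results are mixed, so check both genotypes, selecting synapses with gephyrin hidden and then revealing it. Use your original rule only if nearly all are positive in both, well above chance.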